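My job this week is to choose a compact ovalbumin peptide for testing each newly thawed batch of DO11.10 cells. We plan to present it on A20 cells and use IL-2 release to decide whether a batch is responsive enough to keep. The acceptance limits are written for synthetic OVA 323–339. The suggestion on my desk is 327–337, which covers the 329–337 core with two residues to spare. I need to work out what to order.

Two spare residues would cover the usual backbone contacts with I-Ad, so I see the appeal. But for this hybridoma, beginning at 327 means about a sevenfold drop in potency and only two thirds of the top IL-2 output. I could end up discarding healthy cells for missing limits that the peptide can't reach.

I need to count back four from the first core residue: 329 − 4 = 325. Native 325–337, amidated at the C-terminus, performs like the parent.

Could I fill those two extra places with glycine? That fixes the ceiling, but I'd still be three- to fourfold short on potency. At least one of the real residues supplies something beyond length. Could I start at 326? It's unproven that 325 itself is required, but I can't assume it's dispensable, and the saving is one residue.

I'll also resist tidying away the overlapping 327–335 register, since full activity doesn't require its removal. Valine 327 stays, as does every core residue. I'm ordering native 325–337 amide and keeping our acceptance limits.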